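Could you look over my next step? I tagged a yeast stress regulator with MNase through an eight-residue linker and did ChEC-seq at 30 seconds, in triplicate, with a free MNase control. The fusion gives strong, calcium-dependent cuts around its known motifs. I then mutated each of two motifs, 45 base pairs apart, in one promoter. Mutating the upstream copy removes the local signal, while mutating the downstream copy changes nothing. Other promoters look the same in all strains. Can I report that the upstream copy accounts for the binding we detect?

Yes, that is the natural reading. A linker this short becomes a concern when a fusion gives little or no cleavage anywhere. The tagged end may then be held too far from DNA for MNase to reach, and a bound protein can look absent. Your fusion already cuts strongly at known motifs when calcium is added, so it does reach DNA. You have no reason to rebuild it.

Finish the analysis in the ordinary way.

1. In each library, multiply the fragment-end count at every base by genome size divided by mapped fragments. Subtract the free MNase track, scaled likewise.
2. Average the result over strong, isolated motifs, all facing the same way, to obtain the pattern of one bound site.
3. Lay that pattern over the upstream motif and check that it accounts for the promoter's peaks, since one site can produce several.
4. Plot the wild type and both mutants by replicate, with unaffected promoters for comparison.

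Then report that detectable binding at this promoter depends on the upstream motif under your growth conditions.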